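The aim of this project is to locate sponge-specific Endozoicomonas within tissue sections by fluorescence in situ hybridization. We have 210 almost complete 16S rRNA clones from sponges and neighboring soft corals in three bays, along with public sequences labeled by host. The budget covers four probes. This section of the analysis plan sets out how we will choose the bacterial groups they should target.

Choose targets only from clades that are built from one 16S copy type and recovered by three inference methods. Endozoicomonas genomes can hold divergent copies, so two probes chosen from a pooled tree could target the same bacterium.

1. Align the clones and public sequences with individual copies from complete genomes. Identify recurring blocks that separate copies within strains.
2. Type every sequence at those positions, withholding ambiguous ones. Retain the type commonest among references, allowing for a loss of around a third. Tally losses by host and treat any other abundant type separately.
3. Realign with Hahella and Zooshikella, then build maximum-likelihood, parsimony and Bayesian trees.
4. Take their strict consensus, since something like two-thirds of splits can differ between methods. Shortlist surviving sponge clades found in several individuals and bays.

How much pooling distorts a tree is not well established, so we will also inspect an unfiltered tree labeled by host and type. Probes will be described as targeting sponge-associated groups, without claiming specificity to one sponge species.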